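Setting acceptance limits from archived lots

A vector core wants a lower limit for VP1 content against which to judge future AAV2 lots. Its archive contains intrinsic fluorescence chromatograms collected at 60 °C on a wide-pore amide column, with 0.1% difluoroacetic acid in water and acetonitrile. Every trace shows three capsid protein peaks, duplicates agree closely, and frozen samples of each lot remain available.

The limit should come from samples remeasured near 25 °C with a shallow gradient. Heating weakens HILIC retention and merges VP1 partly into VP2, which can approximately halve their measured ratio and invert their rank. Because this error repeats faithfully, averaging the archive would build it into the specification. Evidence across columns is lacking, so first run one lot at 25, 45 and 60 °C, selecting on VP1/VP2 resolution while checking recovery and carryover. If overlap remains without independent confirmation, the data support only a limit on the two proteins combined.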